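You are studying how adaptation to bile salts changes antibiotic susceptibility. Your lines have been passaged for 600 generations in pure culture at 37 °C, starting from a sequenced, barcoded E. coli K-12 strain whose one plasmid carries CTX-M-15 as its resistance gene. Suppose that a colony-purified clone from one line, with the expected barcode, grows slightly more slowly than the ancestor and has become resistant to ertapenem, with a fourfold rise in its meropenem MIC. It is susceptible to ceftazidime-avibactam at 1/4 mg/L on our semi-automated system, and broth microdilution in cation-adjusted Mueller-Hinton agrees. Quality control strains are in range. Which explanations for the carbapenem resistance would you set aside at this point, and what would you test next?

Start with what this clone could have inherited. Its ancestor was sequenced, carried CTX-M-15 and no carbapenemase, and was passaged in pure culture. With no donor available, acquiring KPC, OXA-48 or a metallo-enzyme is implausible. Colony purification and the expected barcode also make a contaminant very unlikely.

Could the measurements be misleading us? The control strains are in range, two methods agree on ceftazidime-avibactam, and both carbapenems moved in the same direction, so I would set aside instrument error. The avibactam result further argues against a metallo-enzyme, which would escape inhibition. It cannot exclude KPC or OXA-48, but the culture history already deals with those.

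Now consider what bile selects for. Bile salts enter partly through porins, so reducing those channels can protect a cell, while slowing nutrient uptake and growth. Carbapenems use OmpF and OmpC too. CTX-M-15 hydrolyzes ertapenem only feebly, but feeble hydrolysis matters once the drug merely trickles in. Meropenem is usually less affected, and enough avibactam can still enter to protect ceftazidime. That fits your pattern, although slow growth alone says little.

Might CTX-M-15 itself have become a better carbapenemase? Bile offers no obvious selection for that, so I would put it aside. Increased efflux is plausible under bile, but is unlikely to produce ertapenem resistance alone. Extra copies of the resistance gene could contribute, most likely by strengthening the effect of reduced entry.

My reading is therefore reduced porin permeability working together with the existing CTX-M-15. I would sequence the clone against its ancestor, looking at ompC, ompF and regulators such as envZ and ompR, and reading CTX-M-15 copy number from the same data. I would also compare their outer membrane proteins on a gel, because intact genes can be poorly expressed. I am very sure you can skip the hunt for an acquired carbapenemase, and fairly sure of the porin explanation, which remains an expectation until tested.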